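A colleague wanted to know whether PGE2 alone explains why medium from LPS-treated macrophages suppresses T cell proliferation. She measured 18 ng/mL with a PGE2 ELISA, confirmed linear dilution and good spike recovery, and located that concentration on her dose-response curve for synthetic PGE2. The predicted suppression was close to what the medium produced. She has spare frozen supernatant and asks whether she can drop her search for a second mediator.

She should keep the search open, because her conclusion requires 18 ng/mL to be the true PGE2 concentration. Stimulated macrophages also secrete PGD2, thromboxane and related cyclooxygenase products, and an ELISA can read notably high in this mixture, probably because its antibody binds some of them. Such lipids can dilute linearly and leave spike recovery intact. If there is less PGE2 than she thinks, part of the suppression may be unexplained.

She needs liquid chromatography with tandem mass spectrometry (LC-MS/MS), performed as follows.

1. Use cell-free supernatants that were snap-frozen at collection, and reserve matching aliquots for ELISA.
2. Add a known 2–3 ng of deuterated PGE2-d4 per 1 mL before extraction, so that losses are corrected. Process medium blanks and known PGE2 spikes too.
3. Extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Dry the pooled organic layers and redissolve them in 100 µL methanol.
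4. Run a C18 separation with negative-mode detection, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Show with authentic standards that PGD2 elutes separately, since it shares the PGE2 transition.
5. Keep only peaks with a signal-to-noise ratio of at least five and at least seven points across them.
6. Convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve from the same run. Divide by the original volume in mL and multiply by 2.84 for nM.

She should then read her dose-response curve at this concentration. If the predicted suppression falls clearly short of the medium's effect, PGE2 alone is insufficient.

The overestimate has not appeared in every laboratory, and there is no general correction factor. Dividing ELISA by LC-MS/MS for each pair will show whether it affects her cultures. Ratios near one would support her original reading.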